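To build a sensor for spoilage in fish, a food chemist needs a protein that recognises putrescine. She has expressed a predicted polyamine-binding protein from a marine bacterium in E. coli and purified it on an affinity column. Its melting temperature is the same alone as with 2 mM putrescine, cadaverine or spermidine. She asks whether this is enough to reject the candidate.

Flat curves can originate in the host, where the protein folds among polyamines and may capture one. During purification, the fraction of ligand free to escape is about KD/(KD + [empty protein]). With a KD of 0.1 µM and 10 µM empty protein, that is only 1%.

Removal therefore takes repeated exchange. She should dialyse through four well-stirred buffer changes and retest the same polyamines before deciding. Although theory predicts stabilisation even of occupied protein, an absent shift can become about 10 °C after stripping. Few proteins underpin this, so her retest is the check.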